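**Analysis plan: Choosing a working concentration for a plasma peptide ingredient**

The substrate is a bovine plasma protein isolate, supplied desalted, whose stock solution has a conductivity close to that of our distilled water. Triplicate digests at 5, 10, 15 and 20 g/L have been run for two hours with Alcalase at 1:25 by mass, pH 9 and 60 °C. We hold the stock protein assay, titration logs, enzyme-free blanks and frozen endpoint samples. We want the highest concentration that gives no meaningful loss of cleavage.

A dilution series can mislead when made from whole citrated plasma, because small solutes travel with the protein and depress measured hydrolysis even at the lowest loading. Our isolate has already been desalted, as its conductivity supports. We will therefore analyse the existing runs directly, without adding a dialysis step.

1. We will calculate the protein mass in each vessel from the stock assay and the volume dispensed, and verify the enzyme dose against it.
2. We will inspect the logs for failures of pH or temperature control, document any exclusions, and subtract the base consumed by the matching blank.
3. We will calculate the degree of hydrolysis as DH (%) = 100 × V × N / (m × α × h). Here V is corrected base volume in mL, N is base normality, m is protein in grams, α is 0.992, and h is 8.3 meq/g.
4. Before comparing loadings, we will agree on the largest drop in DH that the product can tolerate.
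5. We will plot every replicate against loading and estimate each difference from the 5 g/L reference, with a confidence interval. A consistent decline will be interpreted as an effect of loading, although it will not establish a mechanism.
6. We will measure free amino groups per gram of protein in the frozen samples as an independent check on the titration. Any disagreement will be investigated before a loading is chosen.
7. We will select the highest loading whose confidence interval excludes an unacceptable drop. If the intervals are too wide to decide, we will add replicates.
8. We will stop fresh digests at a matched DH for the selected and reference loadings and compare them by size-exclusion chromatography, because equal cleavage can yield different peptides.

The recommendation will apply only to this isolate, this enzyme and the concentration range tested.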